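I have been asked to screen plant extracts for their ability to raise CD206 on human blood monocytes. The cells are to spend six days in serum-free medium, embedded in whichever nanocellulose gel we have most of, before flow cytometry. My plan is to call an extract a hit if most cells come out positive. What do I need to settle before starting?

A quick screen could credit the extracts with the gel's work. Phosphorylated nanocellulose alone makes most monocytes CD206-positive under serum-free conditions, comparably to M-CSF plus IL-4 on plastic. Carboxylated and sulfated gels seem weaker, while unmodified gel stays near the plastic baseline of one in five. So I need to read the bottle, then run extract-free gel beside plastic with and without cytokines for each donor. I will screen in unmodified gel, once its background checks out, and judge hits against vehicle in that same gel.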